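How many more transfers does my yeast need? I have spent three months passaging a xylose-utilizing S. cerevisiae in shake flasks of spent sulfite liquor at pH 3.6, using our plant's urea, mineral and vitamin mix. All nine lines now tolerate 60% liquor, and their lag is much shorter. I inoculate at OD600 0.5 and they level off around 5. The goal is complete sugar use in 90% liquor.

Shorter lags with persistently low plateaus can arise when cells adapt to inhibitors but stop growing partway through the available carbon. They consume hexoses first, acetate next and xylose last. If yours never reach xylose, further identical transfers are unlikely to improve its use.

Measure xylose in the spent liquor. If it remains, move about six lines to 10 g/L yeast extract and leave three on the plant mix. The extract should support much denser growth, bringing xylose use under selection. Also cut your inoculum to OD600 0.1 or less, since a large one can ride out inhibitors without adapting. Transfer at the plateau after confirming xylose depletion, and raise the liquor once lag and density stop improving.

Afterwards, test isolates from every line in 90% liquor with the plant mix, putting low residual xylose and high biomass ahead of lag. Some extract-evolved clones keep performing on urea, while others grow poorly. This advice rests on limited evidence, so use your three mineral lines as the comparison.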